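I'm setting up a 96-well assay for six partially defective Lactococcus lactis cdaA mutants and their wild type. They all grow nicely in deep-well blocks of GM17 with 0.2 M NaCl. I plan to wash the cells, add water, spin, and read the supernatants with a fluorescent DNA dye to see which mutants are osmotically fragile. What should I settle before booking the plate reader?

Change the medium in the final block. Both GM17 and added salt can protect these mutants even after washing, making them read like wild type on any instrument. Keep your present broth for starters, then dilute all strains 1:100 into unsalted glucose-yeast extract (13.3 g of each and 10 mL of 0.1 M K2HPO4 per liter). Harvest near OD600 0.5, reserving salted wells for rescue controls. If a mutant needs salt, give every strain the lowest concentration permitting growth. The evidence is limited to qualitative gels, so first compare media on one plate.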